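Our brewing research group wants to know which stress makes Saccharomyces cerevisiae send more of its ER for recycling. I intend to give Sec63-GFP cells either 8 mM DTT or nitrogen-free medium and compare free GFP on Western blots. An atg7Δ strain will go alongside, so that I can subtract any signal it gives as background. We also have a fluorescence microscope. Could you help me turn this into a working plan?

Free GFP appears only when the reporter both reaches the vacuole and is digested there. In budding yeast, 8 mM DTT blocks vacuolar protease activity, so your blot will understate delivery under DTT.

Add Cpy1-mCherry to mark vacuoles and divide a wild-type reporter culture between the treatments. Starting with 12 and 24 hours, take cells for imaging and blotting from the same flasks. Keep exposures constant, and measure the fraction of each cell's GFP inside the vacuole. Equal or greater vacuolar signal with less cleavage under DTT points to impaired proteolysis. If both are reduced, report lower delivery.

Drop the atg7Δ subtraction. Starvation-induced turnover requires Atg7, but DTT drives ER whorls straight into the vacuole without Atg1, Atg7, Atg8 or Atg16. Expect that mutant to keep delivering ER under DTT, so subtracting its vacuolar signal would discard real ER-phagy. Counting autophagosomes would miss this route too.

Make your first ranking from the vacuolar GFP fraction in wild-type cells, including whorls inside the vacuole as delivered ER.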